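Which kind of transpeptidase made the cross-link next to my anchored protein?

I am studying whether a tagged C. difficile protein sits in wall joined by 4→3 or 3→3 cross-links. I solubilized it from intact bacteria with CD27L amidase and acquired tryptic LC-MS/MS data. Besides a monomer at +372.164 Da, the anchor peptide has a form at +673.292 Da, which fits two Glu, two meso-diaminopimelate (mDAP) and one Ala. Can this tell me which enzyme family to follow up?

It can, once you locate that alanine. Two stems released by a simple amidase cut would each start with L-Ala, so your dimer already has too few. Digesting intact bacteria with CD27L can produce stems starting at D-Glu. If you automatically assign the alanine to position 1, you discard the residue that distinguishes the cross-links.

Establish trimming in the monomer first. Look for a 129.043 Da Glu loss that leaves y ions bearing 243.122 Da, plus an 89.048 Da loss marking C-terminal Ala. An Ala-first stem would lose 71.037 and 200.080 Da instead.

Then model the dimer with both stems trimmed. In a 4→3 link, its only alanine bridges the two mDAP residues and has no free carboxyl end. In a 3→3 link, the mDAP residues join directly, leaving that alanine terminal and able to depart as 89.048 Da. Several concordant ions showing this loss, unexplained by the protein's residues, support 3→3 linkage and point toward L,D-transpeptidases. A missing loss alone does not prove 4→3 linkage.

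Before generalizing, search for dimers heavier by multiples of 71.037 Da and fragment those too.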